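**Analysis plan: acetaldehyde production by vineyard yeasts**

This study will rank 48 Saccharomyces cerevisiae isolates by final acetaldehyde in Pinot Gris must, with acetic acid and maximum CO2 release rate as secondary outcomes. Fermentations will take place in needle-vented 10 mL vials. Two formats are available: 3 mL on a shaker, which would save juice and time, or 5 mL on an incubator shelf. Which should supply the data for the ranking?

Fill and agitation affect both the spread and the level of end products in these vials. Shaking 3 mL produces widely scattered replicates, with acetaldehyde and acetic acid far beyond wine values. Unshaken 5 mL ferments more slowly but repeats better, also outperforming shaken 5 mL. The shelf format is therefore our provisional choice.

As results vary from lab to lab, a qualification run will precede the screen. Two isolates will each be fermented six times at 24 °C in each of three formats: 5 mL unshaken, 5 mL at 175 rpm and 3 mL at 175 rpm. For every outcome, we will tabulate the mean, standard deviation and coefficient of variation by isolate and format.

Any format far exceeding about 20–80 mg/L acetaldehyde or 0.2–0.6 g/L acetic acid will be excluded. Normal mean CO2 curves will not overturn an exclusion, because shaken 3 mL vials produce those too.

A precision advantage must appear in both measures of spread, since a shifted mean alone changes the coefficient of variation. Shaken 5 mL will remain eligible if it is at least as tight. If the shelf format's advantage is confirmed, all 48 isolates will be ranked in it.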